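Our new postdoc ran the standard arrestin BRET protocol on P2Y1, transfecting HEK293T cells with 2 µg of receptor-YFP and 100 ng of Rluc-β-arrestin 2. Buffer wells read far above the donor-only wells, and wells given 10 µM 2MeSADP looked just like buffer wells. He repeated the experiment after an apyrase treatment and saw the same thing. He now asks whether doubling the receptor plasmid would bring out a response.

The high ratio in buffer is the clue. Constitutively active P2Y1 has probably recruited the available arrestin already, which apyrase will not undo and extra receptor will only reinforce. He should keep arrestin unchanged and dilute receptor plasmid stepwise down to 1 ng, topping up with empty vector. At every dose, he should compare buffer with 10 µM agonist and with 10 µM MRS2500 after 15 minutes. A drop with this inverse agonist, with little agonist effect, means he must go lower. The dose giving the biggest consistent agonist increase is the one to keep.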